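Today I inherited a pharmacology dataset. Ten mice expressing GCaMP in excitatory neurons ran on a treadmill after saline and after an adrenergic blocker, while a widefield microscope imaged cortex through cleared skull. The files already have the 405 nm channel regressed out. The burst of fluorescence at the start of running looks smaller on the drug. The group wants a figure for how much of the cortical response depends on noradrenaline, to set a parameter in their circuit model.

I could divide the drug peak by the saline peak, but that assumes both are calcium. Through intact skull, running can make plain GFP brighten quickly and dim slowly, because blood absorbs the light. Hemodynamic signals can reach a few percent ΔF/F, enough to distort either peak. An adrenergic drug may also act on vessels, so the entire difference could be vascular.

The regression does not settle this, since 405 nm light differs in absorption and penetration. The evidence that it can fail comes from one laboratory, so I need to test it on our rig.

1. Above all, I need GFP-only mice with the same expression pattern, surgery, optics and treadmill, given both saline and the blocker. Untreated controls would miss the drug's vascular effect.

2. I will run everything through one pipeline, calculating (F − F0)/F0 from the pre-run baseline and comparing regions at similar speeds, in case the drug slows the mice.

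3. I will see whether corrected GFP traces are flat, early and late, under both treatments. If so, the correction is usable. If I tune it on GFP data, I must test it on held-out mice.

4. I will calculate S = GCaMP − GFP for saline and D = GCaMP − GFP for drug. The fraction lost is 1 − D/S, which is meaningful only where S is clearly positive. I will bootstrap mice, keeping their sessions paired, and then onsets. Differences in brightness and background make this approximate.

5. For new animals, I will request glass windows in both groups. That should remove most of the fast artifact, although the slow decline will still need its control.

6. I will ask for electrophysiology or two-photon recordings of somata to confirm the effect.

For now, I will tell the modelers that the drug appears to reduce fluorescence at onset and that the neural share is undetermined.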